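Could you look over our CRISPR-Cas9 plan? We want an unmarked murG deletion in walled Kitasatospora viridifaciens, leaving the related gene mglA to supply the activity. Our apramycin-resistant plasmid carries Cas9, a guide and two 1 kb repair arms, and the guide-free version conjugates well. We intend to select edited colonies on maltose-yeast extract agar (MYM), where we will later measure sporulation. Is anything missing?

Change the selection plates to L-phase medium (LPMA) with 20% sucrose. Despite MglA, new murG deletions can be unrecoverable on MYM, although established ones grow normally there. You could easily blame that failure on your guide.

Keep cells on LPMA whenever editing could occur, including restreaks. Confirm by sensitive PCR that no intact murG remains, then transfer promptly to MYM for sporulation, since extended osmotic stress can favor wall-free variants. The evidence is qualitative and may not carry over fully to Cas9, so select part of the mating on MYM for comparison.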